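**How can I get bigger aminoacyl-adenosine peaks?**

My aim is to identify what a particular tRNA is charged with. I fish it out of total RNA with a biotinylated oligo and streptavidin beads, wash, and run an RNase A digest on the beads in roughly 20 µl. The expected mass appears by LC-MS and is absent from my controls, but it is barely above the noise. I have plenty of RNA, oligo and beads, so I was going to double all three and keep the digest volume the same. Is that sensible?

**Best answer**

Double only the RNA for now, and check whether you already have more beads than you need:

Bead mass (mg) ≈ 1.25 × oligo (pmol) ÷ rated capacity (pmol/mg).

Use the supplier's figure for oligonucleotides, since the free-biotin figure is different. For example, 500 pmol of oligo on beads rated at 2,500 pmol/mg calls for 0.25 mg.

Your peak depends on getting product off the beads as well as getting tRNA onto them. In 20 µl, twice the necessary beads can leave you with under half the signal, enough to cancel the benefit of the added RNA. Poorer digestion is suspected, though sticking or trapping could contribute. More RNA should help substantially, whereas more oligo has no well-established benefit. If the formula demands a bulky pellet because your beads have low capacity, try less oligo first.

This has not been mapped across bead brands or tRNAs. Divide one RNA batch among half, one and two times the calculated mass, in triplicate. Keep the smallest amount that gives close to the top signal, and use it for every sample.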